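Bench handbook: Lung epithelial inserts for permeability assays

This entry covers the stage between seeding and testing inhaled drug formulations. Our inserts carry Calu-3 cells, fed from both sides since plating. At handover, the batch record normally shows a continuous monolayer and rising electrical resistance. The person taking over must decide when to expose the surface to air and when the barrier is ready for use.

Extra submerged time after confluence matters for primary fetal alveolar cells, whose HTII-280+ type II population is still building when the layer closes. Calu-3 is an established airway line with no such population to build, so follow the ordinary schedule.

1. Inspect the whole membrane, including its rim, because gaps let medium flood the surface.
2. Remove the apical medium once coverage is complete. Air exposure encourages an airway-like, mucus-covered layer.
3. Renew the basal medium every two to three days, since it is now the only source of nutrients.
4. Look for pooled medium on top at each feed, because persistent leakage suggests an incomplete barrier.
5. Measure resistance after briefly equilibrating with warm buffer, as temperature affects the reading. Subtract a blank insert and multiply by membrane area so that batches can be compared.
6. Release the batch when resistance is stable and passage of a paracellular tracer is low, commonly after about two weeks. Leaky layers would exaggerate drug permeability.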